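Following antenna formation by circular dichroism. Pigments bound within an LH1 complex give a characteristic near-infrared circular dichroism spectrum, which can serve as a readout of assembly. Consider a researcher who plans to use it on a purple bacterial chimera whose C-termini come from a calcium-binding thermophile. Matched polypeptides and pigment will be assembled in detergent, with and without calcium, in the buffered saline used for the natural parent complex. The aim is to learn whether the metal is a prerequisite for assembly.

An absent spectrum shows only that too little complex formed in that particular solution. Chimeras of this kind can assemble weakly without calcium at an ionic strength near 0.02 M and undetectably near 0.06 M, where assembly with calcium continues. If the researcher's construct is equally sensitive, saline will make an enhancer look like a prerequisite. The loss occurs in the sample, so it affects circular dichroism as well as absorbance, and good assembly of the parent offers no assurance.

The remedy is to assemble without background salt. Ionic strength is I = ½Σcz², where c is molarity and z is charge, counting buffer and chelator ions. Tris at 50 mM and pH 8.5 supplies about 0.014 M and, unlike phosphate, does not precipitate calcium. Three portions are chilled to 4 °C: one unsupplemented, one with 5 mM CaCl₂, and one with 15 mM NaCl for equal ionic strength. Duplicates with 45 mM NaCl, with and without calcium, reveal the construct's own salt tolerance.

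An LH1 spectrum without calcium rules out a requirement. Failing that, the researcher should state the ionic strength and claim only that none was detected.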